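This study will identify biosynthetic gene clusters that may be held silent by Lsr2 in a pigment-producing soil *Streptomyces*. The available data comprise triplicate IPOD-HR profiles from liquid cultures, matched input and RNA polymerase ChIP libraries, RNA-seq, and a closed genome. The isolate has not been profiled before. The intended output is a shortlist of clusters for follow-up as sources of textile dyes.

**Domain calling.** Enriched and depleted domains will be called separately. The caller will run on smoothed robust z-scores and again on sign-reversed scores, with thresholds recalculated. This is necessary because silencer-bound DNA can be underrepresented at the interphase. In *Vibrio cholerae*, enrichment alone returns silent, relatively GC-rich domains while missing many AT-rich H-NS regions. We will assume neither sign for Lsr2.

**Acceptance criteria.** Negative domains must show depletion against input before polymerase subtraction, which can create false troughs at active genes. All domains must be reproducible, weakly transcribed, and adequately covered by unique input reads. Poorly mapped repeats within clusters will be recorded as missing.

**Assignment.** Before any composition filtering, each class will be compared with the remaining genome for AT content, mobile elements, and any known Lsr2 sites, using permutations that retain domain lengths.

**Validation.** Clusters in either class will remain candidates pending binding or deletion data. In a deletion, increased transcription within individual wild-type domains will be the main test, and a falling IPOD score will not be required.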